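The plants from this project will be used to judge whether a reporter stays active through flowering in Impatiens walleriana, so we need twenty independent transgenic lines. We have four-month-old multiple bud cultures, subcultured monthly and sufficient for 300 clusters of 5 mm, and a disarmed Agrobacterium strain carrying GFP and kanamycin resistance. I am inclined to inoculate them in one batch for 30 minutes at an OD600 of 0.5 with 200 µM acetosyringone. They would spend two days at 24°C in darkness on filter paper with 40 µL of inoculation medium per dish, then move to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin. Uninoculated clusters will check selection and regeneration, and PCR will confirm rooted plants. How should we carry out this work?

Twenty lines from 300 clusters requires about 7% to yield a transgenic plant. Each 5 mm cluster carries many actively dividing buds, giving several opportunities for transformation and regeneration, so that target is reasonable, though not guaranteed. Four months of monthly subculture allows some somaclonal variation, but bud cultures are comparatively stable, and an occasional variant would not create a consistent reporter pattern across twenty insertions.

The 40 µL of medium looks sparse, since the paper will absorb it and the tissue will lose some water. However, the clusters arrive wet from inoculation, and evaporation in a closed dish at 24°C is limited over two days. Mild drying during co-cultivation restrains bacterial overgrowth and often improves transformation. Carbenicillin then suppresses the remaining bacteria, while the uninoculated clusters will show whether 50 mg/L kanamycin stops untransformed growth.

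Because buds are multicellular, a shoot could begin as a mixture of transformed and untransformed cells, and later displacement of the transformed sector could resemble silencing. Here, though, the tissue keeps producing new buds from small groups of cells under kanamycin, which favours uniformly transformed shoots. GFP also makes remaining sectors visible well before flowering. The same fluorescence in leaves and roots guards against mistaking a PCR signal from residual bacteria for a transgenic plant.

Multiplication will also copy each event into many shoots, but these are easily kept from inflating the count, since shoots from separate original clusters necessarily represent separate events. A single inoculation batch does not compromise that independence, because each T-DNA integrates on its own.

A single batch does, however, stake every cluster on gene transfer succeeding before carbenicillin is applied, and none of the controls tests that. Two days is customary and suffices for many plants, so nothing in the set-up predicts a failure. The exception here came to light only through experiment. Impatiens bud clusters tend to give little or no GFP expression after two or three days, and need six or seven to transform well. The reason is unknown, and the evidence is thin. Barely damp paper makes the longer exposure workable by holding back the bacteria.

Keep the inoculation and the 40 µL of medium, but co-cultivate for six days at 24°C in darkness before selection. Try a few dishes first, scoring GFP and tissue health before committing the rest. Then root uniformly fluorescent shoots, confirm them by PCR, and take one line per starting cluster to flowering. I am fairly confident that six days will outperform two, but twenty stable lines are not assured.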